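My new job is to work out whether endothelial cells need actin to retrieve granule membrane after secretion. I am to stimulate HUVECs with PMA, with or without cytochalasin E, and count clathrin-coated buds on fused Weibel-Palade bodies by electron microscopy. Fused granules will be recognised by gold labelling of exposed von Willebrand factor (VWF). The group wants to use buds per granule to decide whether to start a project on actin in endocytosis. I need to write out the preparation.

The natural first move is to put anti-VWF antibody in with the PMA, so that each granule is tagged as it opens. That would undermine my count. In PMA-stimulated HUVECs, antibody together with cytochalasin E makes coated buds much more common on fused granules. It also lifts the share touching another granule from about a tenth to about half, whereas the drug alone leaves contacts no higher and antibody alone raises them slightly. With antibody in both dishes, I could mistake a joint effect for a requirement for actin.

Each agent hinders VWF release. Together they probably trap enough to stall retrieval, but nobody has demonstrated that stall. Retained cargo might just keep granules recognisable for longer, letting a snapshot catch more buds. I therefore cannot read a bud count as a retrieval rate.

My steps will be these.

1. I will give 1 µM cytochalasin E or matched vehicle for 15 minutes.
2. I will add 100 ng/ml PMA for 10 minutes, keeping the drug present and the antibody out. I will match the pH, since medium at pH 5.5 retains VWF and raises contacts without any actin drug.
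3. I will fix the cells, then label external VWF with antibody and 10 nm gold.
4. I will follow labelled granules through serial sections, recording buds per fused granule and the fraction touching another granule. Emptied granules may go undetected, so my figures will describe those still carrying VWF.
5. I will score blind, in at least three independent experiments.

If anyone wants to use counts from live-labelled cells, I will run drug and vehicle both with and without 1:500 antibody during stimulation, and label all four groups after fixation. Any increase that requires antibody will be reported as antibody-dependent.

I will recommend following up the drug's effect on buds only if it appears in the antibody-free pair.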